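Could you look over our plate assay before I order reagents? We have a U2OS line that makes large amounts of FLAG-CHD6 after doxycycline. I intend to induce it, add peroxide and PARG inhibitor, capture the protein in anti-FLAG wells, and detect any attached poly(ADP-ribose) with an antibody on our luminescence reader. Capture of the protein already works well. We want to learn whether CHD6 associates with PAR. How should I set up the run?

Measure total PAR before running any plates. Your wells can only report polymer made by the induced cells, and abundant CHD6 sharply lowers the PAR response to peroxide. Blocking PARG cannot restore synthesis, so background luminescence could hide a real association.

Compare induced cells with tag-only cells in 5 µM PARG inhibitor, with and without an hour of 1 mM peroxide. Keep your design if the response survives. If it collapses, as I expect, immobilize PAR and detect the protein instead.

Coat streptavidin-agarose with 50 µL of 10 µM biotin-PAR for 30 minutes at 4°C. Prepare free-biotin beads as a negative control and biotinylated H3K9me3 peptide beads as a positive control. Quench with 80 µM biotin for 15 minutes and wash twice. Lyse induced, unstressed cells with protease, PARP and PARG inhibitors, and rotate 2 mg of extract with 5 µL of beads for two cold hours. Wash, elute in hot SDS buffer, and blot for FLAG beside the inputs.

Run the tag alone and FLAG-CHD4 too, since a negative means nothing unless a known binder works. Selective capture on PAR shows association, although another protein could bridge it.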